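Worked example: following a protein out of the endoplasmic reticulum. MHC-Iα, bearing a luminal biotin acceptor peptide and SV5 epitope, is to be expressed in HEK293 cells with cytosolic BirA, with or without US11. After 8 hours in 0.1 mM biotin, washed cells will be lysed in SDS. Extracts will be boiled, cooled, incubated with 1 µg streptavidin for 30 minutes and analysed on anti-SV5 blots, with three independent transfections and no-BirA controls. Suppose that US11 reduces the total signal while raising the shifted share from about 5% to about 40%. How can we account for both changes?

A newly made MHC-Iα chain has its tag inside the ER, out of BirA's reach. Without US11, it usually stays there or travels to the surface unlabelled. With US11, it is captured within minutes and drawn into the cytosol, where BirA can biotinylate it before the proteasome destroys it.

Could the chain instead acquire biotin during harvest? That would require active BirA after the membranes dissolve, but SDS and boiling denature the enzyme, and the 5% baseline leaves little room for such labelling. The cooled extract then lets streptavidin bind the existing biotin.

Could the share rise merely because unlabelled chains disappear? Going from 5% to 40% that way would require an eightfold fall in total signal with the labelled amount unchanged. This is readily checked from the shifted band intensities, and even then the missing chains would be expected to have left through the cytosol.

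Both changes therefore follow from US11-driven retro-translocation and degradation. Destruction lowers the total, while the lag between exposure and destruction leaves about 40% of surviving chains biotinylated. That figure describes the pool at harvest and understates the cumulative share dislocated. Proteasome inhibition should restore signal and increase the biotinylated pool.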